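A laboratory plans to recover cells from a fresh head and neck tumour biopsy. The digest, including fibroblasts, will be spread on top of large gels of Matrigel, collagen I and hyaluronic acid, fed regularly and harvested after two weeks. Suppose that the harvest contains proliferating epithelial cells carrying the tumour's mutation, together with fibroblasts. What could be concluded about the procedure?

Model answer: Contractile cells will spend days on a fibrous support, which they might pull out of shape. When such cultures are densely spotted in tiny assay gels, collagen can cause collapse in about five days, probably through fibroblast traction, and spoil area measurements.

This, however, is initial recovery on the surface of a large composite gel, a format in which biopsy cells can grow for two weeks with collagen present. The result can be taken at face value: the procedure recovered viable tumour cells and fibroblasts from this biopsy. The laboratory should keep its recovery gel as it is and expand the harvested cells as usual.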